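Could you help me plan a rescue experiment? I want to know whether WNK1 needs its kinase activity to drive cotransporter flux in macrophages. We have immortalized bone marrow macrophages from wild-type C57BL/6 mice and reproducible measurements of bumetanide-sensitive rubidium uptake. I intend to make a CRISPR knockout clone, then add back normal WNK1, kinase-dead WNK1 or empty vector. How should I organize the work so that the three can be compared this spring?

Your comparison depends on a null that survives months of culture, so change the parent line first. WNK1 helps restore lost chloride and potassium. Without it, ion loss favors NLRP3 activation, and nulls in your present line would probably die by pyroptosis. Picking colonies earlier or saving small ones would leave that pressure in place. A heterozygote won't serve, since it retains functional WNK1.

1. Obtain immortalized macrophages deficient in NLRP3, ASC or caspase-1, as rubidium uptake needs no inflammasome. You could also disrupt one of these in your own line, then verify that LPS followed by nigericin releases no IL-1β.
2. Transduce with lentiviral Cas9-GFP and Wnk1 exon 1 guides. Sort green cells and grow single clones, making control clones from the same parent.
3. Screen 30 to 40, budgeting for about a fifth to be null. Your chance of at least one is 1 − (1 − p)^n for n clones at null frequency p. Revise p after the first batch.
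4. Sequence the target and confirm that the protein is absent. WNK1 is large, so run a gradient gel and transfer overnight in the cold.
5. Put all three constructs into several independent nulls, check that the two WNK1 proteins are expressed similarly, and compare uptake within each clone. Measure LDH release too, so that leaky cells aren't mistaken for poor transport.

Should you later want an IL-1β readout, immortalize macrophages from homozygous floxed Wnk1 mice carrying CreERT2. Expand them first, give 4-hydroxytamoxifen for 48 hours at a dose chosen by immunoblot, and assay promptly beside treated controls.

This advice rests on limited evidence, and the deaths during cloning are inferred. Let your first genotyping results confirm the yield before you fix the spring schedule.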